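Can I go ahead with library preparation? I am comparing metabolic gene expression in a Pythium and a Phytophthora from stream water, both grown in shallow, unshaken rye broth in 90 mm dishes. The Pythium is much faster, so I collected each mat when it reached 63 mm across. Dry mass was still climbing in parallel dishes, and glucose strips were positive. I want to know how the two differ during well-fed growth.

**Best answer:** First measure free amino acids in the spent broth, regrowing the cultures if you saved none. Your mats covered (63/90)² = 49% of the surface, which is probably too late, since half the amino acids can be gone at 20%. Dry mass keeps climbing after they run out, and glucose does not show that nitrogen remains.

Assay filtered, deproteinized broth from each dish and divide by the concentration in uninoculated broth from that batch. Sequence cultures with about half or more remaining, at similar levels in both species. Otherwise, different starvation responses could hide or create species differences.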